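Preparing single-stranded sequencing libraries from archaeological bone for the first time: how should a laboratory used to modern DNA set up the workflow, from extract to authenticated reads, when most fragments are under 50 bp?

I would use the Santa Cruz Reaction (Kapp and colleagues, 2021), which attaches both adapters to denatured DNA in one splinted ligation. The ssDNA2.0 method (Gansauge and colleagues, 2020 protocol) takes longer but is worth considering for your poorest, most precious extracts.

Set up contamination control first. Use a room that has never held PCR products, with dedicated equipment, coveralls, masks, double gloves and bleach cleaning. Never enter after working in the modern lab that day. Carry extraction and library blanks through to sequencing, include a short control oligo, and practise on expendable bone.

Digest about 50 mg of powder in EDTA and proteinase K, then use a Dabney-style silica extraction, since ordinary kits lose short fragments. Store extracts in low-bind tubes with 0.05% Tween-20, and reserve half. Skip shearing and end repair, and omit UDG initially to preserve the damage signal. If you choose another protocol, check for a UDG step that destroys adapter dimers, as this can erase the 3′ signal even after the strand has been copied. For the Santa Cruz Reaction, denature at 95°C for three minutes with single-strand binding protein, chill on ice, and ligate at 37°C for 45 minutes, matching adapters to input using the published tiers. Mix thoroughly, because the PEG is very viscous.

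Clean up on MinElute columns and use qPCR to choose a cycle number short of plateau, often 10 to 16. Amplify with unique dual indexes and a uracil-tolerant polymerase, cycling outside the clean room. Test bead cleanups on a ladder first, as your usual ratios will discard short inserts.

Screen one to two million read pairs per library at 2 × 50 or 2 × 75, remembering that ssDNA2.0 needs a custom read 1 primer. Trim, merge and map reads of at least 30 to 35 bases using BWA aln with seeding disabled and relaxed mismatches. Filter at mapping quality 25, deduplicate and run mapDamage. Expect short fragments with C-to-T changes at both ends, and few target reads in blanks. For human bone, also estimate mitochondrial or male X-chromosome contamination, because damage only shows that some of the DNA is old.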